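Electrophysiologists would expect a calcium channel blocker to subtract only that channel's share of calcium entry. Yet blocking N-type channels in dendrites also reduces the opening of coupled potassium channels. The voltage spike widens, and total calcium entry increases.

Plant scientists use streptomycin to stop photosystem repair, but it also prolongs retention of the protective pigment zeaxanthin, possibly as an indirect response to the stalled repair. Both treatments change a second process, whose effects are easily attributed to the first.

Exercise.

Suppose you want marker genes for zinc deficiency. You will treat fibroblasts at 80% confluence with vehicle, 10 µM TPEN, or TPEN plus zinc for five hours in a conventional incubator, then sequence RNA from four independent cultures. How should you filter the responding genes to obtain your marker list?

Solution. This design also defines a response by one treatment. Here the second process is copper depletion, although it arises through direct binding. Keeping every gene that TPEN changes and zinc restores would admit any copper-responsive genes as false zinc markers.

TPEN takes even strongly bound Cu(I) when oxygen is available to trap it as Cu(II), and zinc prevents this too. No filter on these three groups can separate the metals. Add 10 µM PSP-2, a permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I), checking viability and copper loss. Set aside genes that respond to free PSP-2 but not its loaded form. Treat those responding only to TPEN as candidates, and confirm them by manipulating zinc transporters, since manganese and iron also fall.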